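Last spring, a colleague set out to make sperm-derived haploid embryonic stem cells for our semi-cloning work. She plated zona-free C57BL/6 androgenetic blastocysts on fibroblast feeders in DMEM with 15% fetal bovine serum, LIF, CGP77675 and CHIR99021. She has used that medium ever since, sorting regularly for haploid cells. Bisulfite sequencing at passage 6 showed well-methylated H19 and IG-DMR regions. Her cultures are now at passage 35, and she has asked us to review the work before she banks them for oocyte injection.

Good early results like hers arise because paternal methylation erodes slowly. Replacing the MEK inhibitor with a Src inhibitor, as in her a2i medium, protects the imprints at first. With continued serum, however, methylation and birth rates decline, so passage 6 cannot vouch for passage 35.

She should repeat bisulfite sequencing at both regions and replace depleted lines. A change of medium should not be expected to restore lost imprints, even if global methylation looks healthy.

For the next derivation, she should keep feeders, 1.5 µM CGP77675, 3 µM CHIR99021 and 1,000 U/mL LIF from plating onward. Her serum medium is right for the outgrowth and the first one or two passages, because outgrowths started without serum fail to passage. She should then move permanently to serum-free N2B27, which is 1:1 DMEM/F12 and Neurobasal with N2, B27 and 2 mM GlutaMAX.

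Serum is the likely culprit, although the switch changes other ingredients too. The evidence covers few lines, so she should check both regions early and late in each new one.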